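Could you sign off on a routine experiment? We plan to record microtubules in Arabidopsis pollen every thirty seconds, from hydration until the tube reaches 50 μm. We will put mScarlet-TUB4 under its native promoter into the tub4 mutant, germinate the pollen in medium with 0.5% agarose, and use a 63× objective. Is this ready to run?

Most people would ask about overloading the cell with tubulin, but a native promoter in the matching mutant makes that unlikely. I would look instead at your reliance on one tagged subunit across two developmental stages. A polymer is visible only when the label within it stands out from the label around it, and that balance can change as a cell develops.

Your fusion can show filaments in tubes yet remain diffuse in grains, perhaps through poor incorporation or a large soluble pool. The films would then suggest that microtubules first form at germination, although antibodies find them earlier. Other pollen tubulins and EB1 fusions can fail in grains as well. Laboratories report mixed results, so check your hydrated grains against anti-β-tubulin staining before relying on this marker.

For the full time course, transform wild-type plants with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that labels both stages. Take a moderately fluorescent line to homozygosity and confirm that germination, growth and fertility are normal, as they should be at that level. Compare grains and tubes with immunostained wild type, discarding lines with excess bundling. Keep mScarlet-TUB4 as a cross-check for the tubes.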